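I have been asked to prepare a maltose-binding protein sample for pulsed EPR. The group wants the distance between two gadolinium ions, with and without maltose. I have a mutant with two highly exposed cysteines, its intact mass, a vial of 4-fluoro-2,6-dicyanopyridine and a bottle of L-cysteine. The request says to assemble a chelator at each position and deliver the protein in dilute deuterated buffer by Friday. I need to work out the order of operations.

I have four nitriles to convert per protein, and using EPR does not make that chemistry any faster. Borrowing 10 mM cysteine from ordinary cyanopyridine ligations would probably leave them all unreacted overnight in dilute buffer. With salt, I would expect only half-built sites. I therefore need 300 mM NaCl together with 0.5 M cysteine, and the delivery buffer must wait.

First I will reduce the protein and clear out the reductant. Then 50 µM protein gets 250 µM reagent overnight at 25 °C and pH 7.5. With two sites, I should see +254 Da before continuing.

Next I will wash away spare reagent with 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl. Keeping those final buffer and salt concentrations, I will incubate 50 µM protein with 0.5 M cysteine and 10 mM TCEP, which stops cystine precipitating. That takes 30 minutes at 25 °C, with the pH readjusted to 7.5.

My target is +670 Da overall, and each missing 104 Da means one unfinished nitrile. If I fall short, I will look at salt and cysteine levels before suspecting oxidation or adding time. I cannot predict the size of the salt effect for this protein, because the evidence is limited. Should it tolerate the mixture badly, I will run mass time courses at several levels of each.

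Only then will I exchange into deuterated buffer. Two tags add 13,700 M⁻¹ cm⁻¹ at 280 nm, which I must include to avoid overdosing the metal. I will start at about 0.6 gadolinium ions per tag, or 1.2 per protein, since much more risks precipitation.

I should also warn the group today that these tags give low modulation depths even when properly assembled. They may prefer another label for distance work.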